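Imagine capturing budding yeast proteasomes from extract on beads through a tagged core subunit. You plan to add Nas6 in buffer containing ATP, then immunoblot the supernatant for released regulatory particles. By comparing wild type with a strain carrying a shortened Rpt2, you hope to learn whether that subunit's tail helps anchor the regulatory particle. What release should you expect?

**What would most people try first, and what might they see?** They would remove Rpt2's last residue, and release could be as low as in wild type.

**Why would that leave the question open?** Beads report the same particle separation as gels. Losing one residue sensitizes Rpt3 or Rpt5, but can leave Rpt2's contribution undetected.

**Which mutant gives a proper test?** Removing all three HbYX residues reveals dissociation, so expect extra release, though less than with Rpt3 or Rpt5 mutants. Build that deletion and compare it with wild type, with and without Nas6.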